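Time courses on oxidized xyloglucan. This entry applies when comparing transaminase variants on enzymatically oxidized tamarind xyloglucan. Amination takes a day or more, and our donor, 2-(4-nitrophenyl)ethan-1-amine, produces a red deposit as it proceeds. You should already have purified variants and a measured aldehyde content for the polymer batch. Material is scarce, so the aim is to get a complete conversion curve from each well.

1. Combine polymer, 10 mM donor, 20 µM pyridoxal phosphate and 0.15 mg/mL enzyme in 50 mM HEPES, pH 7.5. Use four 200 µL wells per variant to reveal scatter.
2. Press on optically clear adhesive PCR film and take a starting reading, since the film contributes background.
3. **Incubate with the film underneath**, at 37 °C and 600 rpm. Pigment builds a transparent layer on the wetted adhesive. Upright incubation leaves it in an opaque suspension that permits only rough estimates.
4. Flip upright to measure at 440 nm, averaging nine spots per well, then flip back. **Keep the original film on**, because resealing throws away everything collected so far.
5. For calibration, run 0.1–1.0 mM pyruvate to completion the same way. Subtract the intercept from each blank-corrected reading and divide by the slope to get product, valid up to 1.0 mM. Report conversion against initial aldehyde concentration, naming that denominator.
6. Finally, read the water-rinsed film on a clean plate and the liquid separately, because gelled polymer can withhold pigment.
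7. Verify key yields directly, as evidence for accuracy on polymers is thin.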